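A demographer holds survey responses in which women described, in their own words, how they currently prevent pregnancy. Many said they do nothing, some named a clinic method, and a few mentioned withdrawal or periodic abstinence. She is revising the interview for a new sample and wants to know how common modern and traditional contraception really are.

Question 1. What should she change, and why?

After the open question, she should describe each method not offered and ask everyone about it, using one reference period and recording the two stages separately. Trusting women to volunteer clinic methods can lose substantial modern use. In some communities, implant and injectable reports double with prompting.

Question 2. Which category will grow more?

That depends on the counting. Let M, T and C be the weighted shares using modern methods alone, traditional methods alone and both. Modern use grows by ΔM + ΔC. If only the most effective method counts, traditional use grows by ΔT, and she should expect modern use to gain more. If all methods count, traditional use grows by ΔT + ΔC, yet modern gains may still rival it. She should present both in percentage points.

Question 3. Can she assume this applies locally?

No. Research findings are mixed, and some prompted answers may be mistaken. She should run a pilot, compare sites and interviewers, and collect insertion and injection dates.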